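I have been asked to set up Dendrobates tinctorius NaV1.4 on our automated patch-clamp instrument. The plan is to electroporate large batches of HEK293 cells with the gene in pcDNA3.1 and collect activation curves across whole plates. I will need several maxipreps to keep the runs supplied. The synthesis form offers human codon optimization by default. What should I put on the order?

This frog gene recombines in E. coli when carried in pcDNA3.1, and ordinary codon optimization does not stop it. My instrument changes nothing, since the DNA still comes from bacteria. Maximally divergent recoding gives stable, functional versions, although why it works is unsettled. I will take my reference from directly sequenced cDNA PCR products, alter as many bases as possible, and confirm that the protein is identical. I will order that sequence with the supplier's optimizer disabled, then digest and fully sequence each maxiprep before committing a plate to it.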